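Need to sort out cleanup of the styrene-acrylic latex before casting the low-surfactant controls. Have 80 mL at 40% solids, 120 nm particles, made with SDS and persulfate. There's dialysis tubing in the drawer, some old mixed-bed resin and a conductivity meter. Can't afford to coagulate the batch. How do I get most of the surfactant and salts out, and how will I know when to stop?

I would dialyse it. That is slower than ion exchange but gentler, and old resin can shed material that coagulates latex. Sulfate end groups from the persulfate stay on the particles and help stabilise them, but try 5 to 10 mL first to see whether they are enough.

1. Dilute to about 10 to 20% solids with deionised water, keeping some original latex in reserve.
2. Soak and rinse the tubing, then test it for leaks. A cutoff of 12 to 14 kDa works, and higher is fine.
3. Fill the bags about half full, since they will draw in water.
4. Dialyse at room temperature against at least 20 volumes of gently stirred deionised water. Avoid the fridge, where SDS can crystallise.
5. Change the water two or three times on the first day, then daily. Allow one to two weeks.
6. Measure the bath conductivity before each change, keeping the volume and interval consistent. Stop when three daily readings level off within a few µS/cm of a water blank left alongside.

Salts leave quickly while adsorbed SDS comes off slowly, so don't stop at the first big drop. If you have a tensiometer, a latex surface tension approaching 70 mN/m confirms that little free surfactant remains. Grit, sediment or rising particle size in the trial means you should stop the main batch earlier. Iridescence or smooth thickening alone is normal at low salt.

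Resin is worth using only if dialysis leaves too much surfactant. Wash it thoroughly, check that it still lowers the conductivity of dilute salt water, then roll it gently with a small portion for a few hours and filter.

Remeasure solids before casting. If the latex is too dilute, concentrate it in the bag against a solution of PEG well above the cutoff, which avoids skinning.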